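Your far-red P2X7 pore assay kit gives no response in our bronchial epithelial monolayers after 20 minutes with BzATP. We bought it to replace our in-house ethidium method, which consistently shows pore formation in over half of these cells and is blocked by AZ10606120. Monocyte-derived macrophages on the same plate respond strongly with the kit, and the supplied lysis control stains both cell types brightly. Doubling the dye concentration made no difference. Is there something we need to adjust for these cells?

The likeliest explanation is that these cells admit ethidium but exclude the far-red dye, which adjustment may not fix. Far-red nucleic acid dyes are generally larger, and ethidium is small enough that its uptake alone doesn't establish the classic P2X7 large pore. Your macrophages show that the kit detects that pore, while lysis only confirms staining.

I'd run both dyes in both the kit buffer and your own, using separate wells with and without AZ10606120. Compare onset times with the macrophages, since endpoints can hide slow entry.

- If ethidium works in both buffers and the kit dye in neither, the cells discriminate between the dyes, possibly by charge as well as size. Try more BzATP or recording for 45 to 60 minutes at 37 °C to separate slow entry from exclusion, checking LDH release so that cell death isn't mistaken for uptake.
- If both dyes work only in your buffer, use that. Calcium and magnesium inhibit P2X7 and can suppress a modest response while macrophages still respond.
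- If neither dye works, check the cultures, since tight monolayers can restrict access to basolateral receptors. Repeat at the confluence you normally use for ethidium.

If longer recording gives no antagonist-sensitive signal, more dye is unlikely to help. You still have evidence for functional P2X7 and can keep using ethidium, but report it as P2X7-dependent ethidium uptake without detectable large-pore formation under these conditions. Truncated P2X7 variants are one possible, unproven cause, and splice-junction PCR would show whether they are expressed. If you switched to free up the red channel, try YO-PRO-1 at 1 to 2 µM, though it is also larger and may be excluded too.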